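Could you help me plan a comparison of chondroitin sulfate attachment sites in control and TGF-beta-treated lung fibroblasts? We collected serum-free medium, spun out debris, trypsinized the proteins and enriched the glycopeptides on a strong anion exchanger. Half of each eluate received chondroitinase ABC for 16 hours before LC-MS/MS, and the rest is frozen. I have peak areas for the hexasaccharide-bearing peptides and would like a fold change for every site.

The usual approach is to divide treated by control hexasaccharide areas, but that assumes both digests finished. Your column also collects nucleic acids, even from cleared, serum-free medium, and they inhibit chondroitinase ABC. Octasaccharides can then predominate after 16 hours. If one condition releases more DNA, poorer trimming could masquerade as lost glycosylation.

1. Search the existing files again, using serine additions of 993.2809 + 379.1115n + 79.9568s Da, where n is the number of extra disaccharides and s is the number of sulfates. Let n run from zero to four, permit sialic acid at 291.0954 Da, and prune the list after inspecting spectra.

2. Desalt the frozen material and, reserving a small untreated portion, give it benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, containing 2 mM MgCl2 and 1 mM CaCl2. This is the step that matters most.

3. If your first digests contain abundant nonsulfated oligosaccharides, match their fragmentation against hyaluronan and chondroitin standards. For confirmed hyaluronan, add 300 mU of Streptomyces hyaluronidase per 20 µg of glycosaminoglycan hourly for four hours, then leave it overnight. The case for interference by hyaluronan is weaker.

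4. Inactivate the enzymes with heat, remove the fragments by ultrafiltration, and then add chondroitinase ABC.

5. Compare the portions with and without benzonase, totaling each remnant length over charge states, adducts and sulfate losses. Evidence for the size of the effect is limited, especially with trypsin, so this check matters. Also extract m/z 458.06 in negative mode, distinguishing singly charged monosulfated disaccharides from doubly charged disulfated tetrasaccharides. Digestion is nearly complete when tetrasaccharides make up less than about 1% of released products and nothing longer remains.

6. Once hexasaccharides dominate in both conditions, calculate each site's fold change from normalized areas across biological replicates of the cleaned samples.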